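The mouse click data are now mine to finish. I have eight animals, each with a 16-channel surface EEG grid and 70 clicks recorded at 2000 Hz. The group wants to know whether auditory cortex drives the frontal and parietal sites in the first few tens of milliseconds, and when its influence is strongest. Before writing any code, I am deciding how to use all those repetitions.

My instinct is to pour every click into one General Linear Kalman Filter, but with constants of 0.02 at this rate, it could model noise and overlook the true driver. The fit would still look reassuring. I would have to downsample or shrink the constants drastically.

Instead I'll keep 0.02, run 70 separate fits per mouse, turn each into squared partial directed coherence, and average those to quiet the false links. Summed outflow will rank the sites, though I should expect its peak to trail the real one. The settings are tentative, so I'll see whether nudging them changes the ranking.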